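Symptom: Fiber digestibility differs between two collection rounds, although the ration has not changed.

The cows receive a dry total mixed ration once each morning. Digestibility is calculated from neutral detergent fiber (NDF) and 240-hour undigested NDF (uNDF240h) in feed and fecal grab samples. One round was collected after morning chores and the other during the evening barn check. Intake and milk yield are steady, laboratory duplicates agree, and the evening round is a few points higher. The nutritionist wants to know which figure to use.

A quick report would credit the cows with improved digestion, when the collection hour alone could explain the gap. Neither figure may represent the whole day.

**Likely cause:** Fecal uNDF240h tends to be lowest 0–4 hours after feeding and close to its maximum at 12 hours. It swings proportionally more than fecal NDF, carrying calculated digestibility with it. Adding cows at the same hour does not help.

**Remedy:**

1. Convert the logged times to hours since feed delivery. Flag early results as probably low and 12-hour results as probably high, without applying a fixed correction.
2. Resample for three days, either once at about 8 hours, or at both 12 and 24 hours. Take the 24-hour sample as the next feed arrives.
3. Compute digestibility (%) from dry matter concentrations as 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)], averaging any pairs.

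**If doubt remains:** Support for these hours is limited. Compare several cows with their round-the-clock composites, and shift the schedule if the differences consistently run one way.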